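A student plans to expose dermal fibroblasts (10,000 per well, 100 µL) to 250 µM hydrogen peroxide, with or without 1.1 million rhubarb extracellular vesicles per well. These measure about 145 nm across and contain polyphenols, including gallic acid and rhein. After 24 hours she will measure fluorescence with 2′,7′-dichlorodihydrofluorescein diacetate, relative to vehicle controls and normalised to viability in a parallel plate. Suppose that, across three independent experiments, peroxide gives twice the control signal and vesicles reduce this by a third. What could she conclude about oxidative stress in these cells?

Let's put the two peroxide wells side by side and ask what differs besides the cells' oxidative state. One contains polyphenols, which could absorb light or quench the fluorescent product. That error wouldn't cancel against vehicle, so we need its size.

A 145 nm sphere holds about 1.6 × 10⁻¹⁸ litres, so 1.1 million amount to roughly 2 picolitres, or 2 ng. If we generously make a tenth of that polyphenol, we have about a picomole, or 10 nM in the well. Losing a third of the light by absorption would take tens of micromolar or more, and collisional quenching usually takes millimolar levels. Even complete uptake and retention would give only tens of micromolar inside the cells, across a tiny light path. Quenching is therefore very unlikely. That picomole also faces 25 nanomoles of peroxide, so it cannot appreciably consume the dose in the medium.

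Next we look at the denominator. The parallel plate corrects for cell number provided both plates retain similar cells. If washing removed more injured cells from the peroxide-only fluorescence wells, we would underestimate their signal, which would tend to hide protection. To manufacture the effect, the vesicles would have to inflate the viability reading by half without adding cells. These amounts make direct assay interference implausible, and she can see from the raw values which plate drives the change.

So we can take the result at face value. The vesicles lower the signal from twice control to about 1.3 times control, removing roughly two-thirds of the peroxide-induced rise, which supports reduced oxidative stress in these cells. Because the added peroxide will be largely gone within hours, we are seeing the cells' later oxidative state. The probe reports general oxidant activity, so the result doesn't identify a particular reactive species or show that gallic acid or rhein is responsible.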